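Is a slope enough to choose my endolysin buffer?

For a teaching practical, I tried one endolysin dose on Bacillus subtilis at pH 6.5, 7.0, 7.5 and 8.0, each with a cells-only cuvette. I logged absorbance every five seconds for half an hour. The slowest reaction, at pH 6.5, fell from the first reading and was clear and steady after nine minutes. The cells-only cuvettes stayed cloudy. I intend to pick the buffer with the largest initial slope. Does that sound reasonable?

Endolysin clearing curves can be sigmoidal, and a poor buffer may postpone the drop until after a brief recording ends. When that happens, you need at least three hours of data and separate values for delay and top speed. However, even your slowest reaction fell straight away and was over in nine minutes, so slopes are a fair comparison.

Take the steep, straight portion at the start of each trace, subtract the matching cells-only slope, and choose the pH that clears fastest. Recording for longer would add nothing to this decision.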